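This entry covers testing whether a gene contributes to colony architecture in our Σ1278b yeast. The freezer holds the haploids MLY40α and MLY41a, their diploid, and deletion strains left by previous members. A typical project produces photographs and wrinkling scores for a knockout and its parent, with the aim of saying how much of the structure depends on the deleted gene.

1. Sequence RIM15 before choosing a parent. MLY40α carries 1216G>T, a stop at codon 406, whereas MLY41a is intact. Inspection misses this because the allele alone barely reduces wrinkling.
2. Build deletions in a verified RIM15⁺ haploid. This matters most, because the stop strongly enhances the weak effects of tpk2Δ and mga1Δ, so even the exact parent is a misleading control. If you need MATα, repair the allele and resequence.
3. Record existing MLY40α knockouts as double mutants, since their phenotypes may depend on both lesions.
4. Match lineage, mating type and ploidy. MATα colonies are somewhat simpler regardless of RIM15, and diploids are largely smooth.
5. Plate all genotypes together on yeast extract and peptone agar with 0.5% glucose, and score blind on day six to limit batch effects and bias.
6. If mating types disagree, cross the RIM15⁺ knockout to a differently marked rim15Δ strain. Score several segregants of all four genotypes within each mating type. A double-mutant loss greater than the summed single losses suggests synergy, although ordinal scores are approximate.
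7. Restore RIM15 in the double mutant, because a return to the milder phenotype confirms its involvement.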